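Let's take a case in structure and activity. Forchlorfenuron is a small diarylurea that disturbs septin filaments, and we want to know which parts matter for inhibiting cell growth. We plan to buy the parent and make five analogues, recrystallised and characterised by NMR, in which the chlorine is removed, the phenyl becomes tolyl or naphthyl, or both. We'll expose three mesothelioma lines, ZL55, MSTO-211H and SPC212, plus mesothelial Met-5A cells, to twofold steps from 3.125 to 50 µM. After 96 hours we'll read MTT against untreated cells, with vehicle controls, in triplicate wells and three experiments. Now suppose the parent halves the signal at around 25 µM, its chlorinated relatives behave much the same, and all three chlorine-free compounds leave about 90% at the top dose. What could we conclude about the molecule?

Let's follow the compounds from flask to absorbance. We begin with one purchased material and five homemade ones, and recrystallisation and NMR could miss a trace contaminant. Could that draw our pattern? Our homemade chlorinated analogues match the purchased parent, so activity follows chlorine across both sources. We would need a potent impurity that happened to give similar potency in all three chlorinated preparations. Alternatively, the three inactive samples would have to be mostly something else, which NMR would reveal. Neither is likely.

Next we dilute into medium, where compound could precipitate, bind serum or stick to plastic. To hide equal potency, the chlorine-free compounds would need to lose most of their available concentration, since 50 µM does much less than 25 µM parent. But removing chlorine generally lowers lipophilicity, and these ureas should be reasonably stable in medium. The naphthyl compound deserves a look for crystals, though that would hardly explain all three failures.

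Then the compounds enter cells. Removing chlorine makes the pyridine more basic and could alter uptake, metabolism or target binding. Those are possible reasons why chlorine matters, and our experiment doesn't separate them. Simple greasiness is a poor explanation, because adding a naphthyl group fails to restore activity.

Finally, cells reduce MTT to formazan, which we dissolve and read. That reflects cell number and metabolism per cell, so the halfway point may differ somewhat from a direct count. However, these ureas should neither reduce the dye nor absorb appreciably near 570 nm, and a large, consistent difference across three matched pairs is persuasive.

We can conclude that the chlorine is important for growth inhibition as measured by MTT, while the phenyl position tolerates tolyl or naphthyl. The chlorine-free compounds have half-inhibitory concentrations above 50 µM, probably well above. We have not shown that septins mediate the effect, or that another substituent couldn't replace chlorine.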